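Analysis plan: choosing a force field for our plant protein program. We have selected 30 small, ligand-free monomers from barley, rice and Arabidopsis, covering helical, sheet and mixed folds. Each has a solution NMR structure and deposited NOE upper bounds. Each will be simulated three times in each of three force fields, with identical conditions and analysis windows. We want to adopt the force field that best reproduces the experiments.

Because NOEs report on an ensemble, scoring runs individually would penalize those that visit different conformations. We will therefore combine the three runs for each restraint as R = [mean(r^−p)]^(−1/p), where r is each run's distance averaged with that exponent. We will try p = 3 and p = 6. The score will be max(0, R − bound), averaged over all restraints, with pseudoatom corrections applied once.

Large violations concentrated on one residue will trigger an assignment check. Justified corrections will apply to all force fields, and both versions will be reported.

Per run, we will also measure deviations in J-couplings, hydrogen bonds, surface areas, radius of gyration, secondary structure and size-normalized RMSD.

Differences between proteins can exceed the force-field effect, and replicate error bars omit them. Each metric will thus receive a mixed-effects model, with force field fixed and protein random, plus nested replicate for unpooled metrics. Likelihood-ratio tests will precede pairwise comparisons with false discovery rate control. We will refit without each protein and replicate, and report effect sizes and disagreements between metrics.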